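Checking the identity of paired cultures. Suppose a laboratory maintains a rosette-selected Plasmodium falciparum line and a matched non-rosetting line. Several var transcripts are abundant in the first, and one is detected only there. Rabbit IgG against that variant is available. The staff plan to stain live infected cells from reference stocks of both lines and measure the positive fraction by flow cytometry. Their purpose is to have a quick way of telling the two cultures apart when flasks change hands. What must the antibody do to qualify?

Differences in surface staining arise because selection for rosetting changes which PfEMP1 variants are common in a culture. An antibody to a variant that is widely displayed in the selected line and scarce in its partner will label many cells in one flask and few in the other.

Such staining misleads when it is taken to identify the adhesin. Antibodies to a variant detected only in rosetting parasites can stain nearly all mature infected cells although a different variant mediates rosetting. This is known from a single cultured line. Anyone assigning function must therefore test all abundant, enriched variants for erythrocyte binding and rosette disruption.

Here the purpose is to tell two flasks apart. A marker need only differ reliably between them, and its target need play no part in adhesion. Ordinary differential staining answers the question directly.

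1. Take both reference cultures at the mature stage, when PfEMP1 is on the cell surface, so that a difference in age is not mistaken for a difference in identity.

2. Incubate live cells from each with the IgG under identical conditions. Prepare parallel tubes with non-immune IgG at the same concentration.

3. Wash, then add a fluorescent secondary antibody and a DNA stain to identify infected cells.

4. Gate on mature infected cells, set the positive boundary with the non-immune control and record the percentage stained in each culture.

5. Repeat on separate harvests to confirm that the separation is reproducible. Include reference samples in later checks, since var expression can drift during culture.

Record the reagent as a marker for this pair of cultures. If it consistently stains most mature cells in the rosetting line and few in the partner, adopt it for identity checks. No binding or disruption assay is required.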